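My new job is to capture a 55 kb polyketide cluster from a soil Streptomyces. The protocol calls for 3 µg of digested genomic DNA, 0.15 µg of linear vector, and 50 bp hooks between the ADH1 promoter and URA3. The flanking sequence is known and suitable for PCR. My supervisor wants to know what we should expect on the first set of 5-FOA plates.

Before forecasting, I should separate how well the design rejects wrong products from how well it makes right ones. Here both depend on one short interval. If the rejection mechanism caps the size of the productive part, a clean experiment can also be an empty one.

URA3 has to stay within about 130 bp of its promoter for reclosed vectors to be killed, which leaves little room for homology. So I expect low background, and possibly no correct clones, probably because such brief matches recombine badly. Some clusters do come out this way, but blank plates wouldn't show that ours is beyond reach.

I'll propose spending a few PCRs on better odds. Nothing restricts the DNA outside the cassette, so about 1 kb from each boundary can go there, one arm ahead of the promoter and one behind URA3. I'll keep only a short PmeI linker between promoter and gene, check that the site is unique, and cut there. That retains the killing of empty vectors. The evidence is too slight for me to quote a percentage, and colonies may still be few, so I'll test each for both ends and the middle of the cluster.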